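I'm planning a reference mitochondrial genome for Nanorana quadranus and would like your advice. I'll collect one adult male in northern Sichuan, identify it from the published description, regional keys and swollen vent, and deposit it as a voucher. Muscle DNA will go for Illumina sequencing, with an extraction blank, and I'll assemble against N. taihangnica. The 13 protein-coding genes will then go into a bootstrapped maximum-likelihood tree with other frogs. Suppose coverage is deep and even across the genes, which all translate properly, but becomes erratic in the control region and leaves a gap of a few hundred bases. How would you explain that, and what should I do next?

If this reference turned out wrong despite a clean blank and intact genes, the likeliest culprit would be the control region's structure, which neither check tests. Frog control regions evolve quickly and often contain long tandem repeats. Reads may fail to match N. taihangnica, or pile up ambiguously on repeats, and AT-rich stretches can lower coverage further. That fits your pattern well, and means the apparent gap may understate the missing length.

Nuclear copies of mitochondrial DNA could also escape the blank, but muscle is rich in mitochondria, and deep, even coverage with proper translation makes them an unlikely source of your genes. Degraded DNA likewise wouldn't single out one region.

I would read this as a local assembly problem caused by repeats and divergence, with no reason to infer a deletion. Try a de novo assembly, then amplify across the region from confidently assembled flanking genes and size the product. Sequence it by Sanger if it is short, or with long reads if the repeats exceed a Sanger read. Don't fill the gap from N. taihangnica, and describe the genome as nearly complete until it is closed. Your 13-gene tree can go ahead meanwhile.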